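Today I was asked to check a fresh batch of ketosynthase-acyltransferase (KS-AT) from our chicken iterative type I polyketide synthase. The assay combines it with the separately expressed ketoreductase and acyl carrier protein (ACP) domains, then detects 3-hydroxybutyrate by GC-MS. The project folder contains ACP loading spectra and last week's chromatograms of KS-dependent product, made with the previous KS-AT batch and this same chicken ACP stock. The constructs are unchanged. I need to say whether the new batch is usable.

Last week's chromatograms are the detail that matters, because they show this excised ACP supporting condensation with this KS construct. With an untested pair, loading spectra alone would leave me uneasy. A detached carrier can load yet give no product with an active KS, and I would then include *E. coli* holo-ACP from the start. Here productive contact is already established, so I'll use the chicken carrier as usual.

I'll set up the old and new KS-AT batches side by side at 5 µM, sharing one mixture of ACP, ketoreductase, acetyl-CoA, malonyl-CoA and NADPH. I'll add a tube without KS-AT and another with cerulenin. After three hours at room temperature, I'll release the product with base, acidify, extract, dry and silylate, then compare the peaks with our standard.

If the new batch gives comparable product and the controls suppress it, I'll approve it. If only the old batch works, I'll blame the new preparation. If both fail, I'll check the shared reagents and workup.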